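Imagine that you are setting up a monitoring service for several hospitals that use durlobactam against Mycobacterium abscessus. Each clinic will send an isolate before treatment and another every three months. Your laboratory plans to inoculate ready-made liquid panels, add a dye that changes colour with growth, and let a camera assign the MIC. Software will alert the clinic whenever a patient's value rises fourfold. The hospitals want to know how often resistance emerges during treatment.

That software could stay silent while resistance emerged. However good the camera is, the bacteria are growing in broth. When this organism loses PonA1, one of its penicillin-binding proteins, the durlobactam MIC can go up more than sixteenfold on agar and only twofold, or not at all, in liquid. Other resistant mutants can slip under your alert too. Could you set it at twofold? You would then be flagging everyday assay variation.

So if you can afford just one format, make it agar dilution, and use it on every follow-up isolate, including those the panel calls unchanged.

Here is how you do it. Fill 48-well plates with Middlebrook 7H10 agar, leaving some wells free of drug and doubling the durlobactam from about 1 to at least 128 mg/L in the rest. Take the patient's baseline isolate, the new isolate and a susceptible reference. Set each to an OD600 of 0.05 and place 15 µL on each well. Give them five days, with 37 °C as a sensible starting temperature. Validate the temperature and endpoint in your own laboratory, and settle in advance what haze or a lone colony means.

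Your MIC is the lowest concentration at which you see no growth, and you should expect roughly 8 mg/L for the type strain. Now divide the new agar value by the baseline agar value. If you get four or more, and get it again independently, report reduced susceptibility. That is a working rule, not a clinical breakpoint. Sequence the pair to confirm that they are related, and look at ponA1, remembering that a normal gene does not clear the isolate.

We do not know why the formats disagree. The evidence comes from a single strain background, using mutants that may favour agar because they arose there, and Mueller-Hinton broth is untested. Compare your panels with agar to learn how they behave. Effects on combination therapy and patient outcomes are also unknown, and none of this is a reason to drop broth for other drugs.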